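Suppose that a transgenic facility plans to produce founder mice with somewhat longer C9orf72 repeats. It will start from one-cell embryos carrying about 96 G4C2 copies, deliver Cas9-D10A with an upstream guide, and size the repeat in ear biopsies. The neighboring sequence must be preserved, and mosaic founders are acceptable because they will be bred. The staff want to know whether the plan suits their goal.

1. When is a nickase a poor choice for lengthening repeats?

In mouse ES cells, nicking gives no detectable gains at 400-copy FXN or 60-copy TCF4 tracts, while wild-type Cas9 expands both.

2. Does that concern apply to these embryos?

No. They carry C9orf72 near 100 copies, which an upstream nick expands in one-cell embryos while sparing the flanks. Expect modest gains and frequent mosaicism.

3. What should the facility do?

Because results differ between labs, it should check repeat lengths in its first litters. It should proceed with D10A.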